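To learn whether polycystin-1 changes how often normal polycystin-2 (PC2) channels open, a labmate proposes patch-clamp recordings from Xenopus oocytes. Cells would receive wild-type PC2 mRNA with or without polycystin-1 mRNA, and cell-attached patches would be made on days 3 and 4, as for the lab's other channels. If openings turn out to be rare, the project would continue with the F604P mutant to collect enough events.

The weak point is the date. In whole-cell recordings from shaken oocytes, wild-type PC2 gives no detectable current on days 3–5 but measurable current on day 7. That timing comes from two-electrode voltage clamp and does not guarantee what a patch will contain. It is nevertheless good reason to distrust early empty patches and check whole-oocyte current first.

Changing to F604P could answer the wrong question. Polycystin-1 increases inward current with wild-type PC2 and decreases it with the mutant, most likely because of the mutation, although the mutant's lower dose may play a part. These effects are known for polycystin-1 with an engineered immunoglobulin kappa signal peptide, so check them before relying on an unmodified construct.

First, give each oocyte 90 ng of wild-type mRNA, for example in 50 nL at 1.8 µg/µL, with or without polycystin-1. Prepare plenty of spares, a water-injected group and a group receiving wild-type and dominant-negative D643K mRNAs in equal amounts.

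Second, keep them on a running shaker for seven days. ND96 containing antibiotic at 16–18 °C is a sensible starting medium.

Third, test a few from each group with two electrodes in buffered 100 mM NaCl, adding no calcium. Hold at −50 mV and read the current at the end of 400 ms steps covering −100 to +100 mV at 20 mV intervals. Expect a sustained, slightly outward-rectifying current that exceeds same-age water controls and is suppressed by D643K. Suspect leak or endogenous channels if it resists.

Finally, remove the vitelline membranes from other oocytes in the verified batch and patch them that day. Patch the controls too, since oocytes have channels of their own, and compare opening activity at matched voltages.

The project should go ahead with wild-type PC2, with patching moved to day 7.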